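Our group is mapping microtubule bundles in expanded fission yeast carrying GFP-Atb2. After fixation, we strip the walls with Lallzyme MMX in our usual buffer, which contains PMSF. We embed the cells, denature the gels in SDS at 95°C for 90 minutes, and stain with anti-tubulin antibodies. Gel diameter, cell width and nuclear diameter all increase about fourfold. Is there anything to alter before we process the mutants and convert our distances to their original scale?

You can carry on with this preparation. The ingredient I paused over was PMSF. It matters when a protocol spares a fluorescent protein by using very little proteinase K, because the weak protease in Lallzyme then appears to contribute to homogenization. Blocking it under those conditions can leave cells underexpanded.

Your gels are homogenized by hot SDS, which unfolds and separates proteins without relying on that contribution. Your signal also comes from antibodies applied afterward, so the GFP does not have to stay fluorescent. The agreement among gel, cell and nuclear enlargement supports going ahead.

Process the mutants alongside wild type with the same buffer, denaturation and staining. For each strain, divide expanded cell width by unexpanded cell width, and confirm that the nuclei give a similar ratio. Divide your microtubule distances by the factor measured for that gel. As always, look for hourglass-shaped cells, which point to leftover wall, especially if any mutant has altered wall composition.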